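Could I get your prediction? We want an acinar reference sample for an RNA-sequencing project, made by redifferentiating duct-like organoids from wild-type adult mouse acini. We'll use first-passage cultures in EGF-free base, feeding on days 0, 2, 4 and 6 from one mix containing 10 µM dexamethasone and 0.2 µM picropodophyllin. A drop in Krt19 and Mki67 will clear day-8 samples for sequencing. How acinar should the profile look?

Most people would worry that long expansion has eroded the cells' ability to recover, but yours are at first passage.

I'm more concerned that your quality check measures steps on the way to the state you want. Such readings stay encouraging when something further along is failing, because they never test it. Algae stored in the dark can keep a respectable fluorescence ratio, suggesting photosynthetic potential, while showing no detectable electron transport once illuminated.

For you, the encouraging reading is the loss of ductal and cycling transcripts, and the untested work is making digestive enzymes. I expect your samples to pass and still give a profile short of enzyme transcripts. Anything you later compare with that reference would look more mature than it should.

I say so because of a known but unexplained quirk of these cultures. Dexamethasone and picropodophyllin are useful for the first four days and counterproductive afterwards. Late dexamethasone reduces Amylase and Cpa1, and late picropodophyllin reduces Amylase at least, while your two markers drop on either schedule.

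Make two mixes. Use your present one on days 0 and 2. On days 4 and 6, remove all the medium and feed base containing neither drug. Clear samples for sequencing by a strong rise in Amylase and Cpa1 between days 4 and 8, and even then label the reference as partially redifferentiated.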